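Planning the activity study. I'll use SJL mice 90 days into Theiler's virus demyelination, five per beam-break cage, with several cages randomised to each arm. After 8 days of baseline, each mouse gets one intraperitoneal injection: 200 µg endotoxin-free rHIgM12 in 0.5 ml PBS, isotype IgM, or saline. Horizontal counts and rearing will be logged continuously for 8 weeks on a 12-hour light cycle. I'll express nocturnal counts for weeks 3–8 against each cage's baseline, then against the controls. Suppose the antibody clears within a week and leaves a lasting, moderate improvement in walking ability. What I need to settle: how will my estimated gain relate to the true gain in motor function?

Beam breaks count movement whatever its cause, so I should consider whether antibody irritation could make the mice restless and pass for recovery. To inflate my estimate, it would have to be specific to rHIgM12, raise activity, and persist through weeks 3–8. Discomfort from a single endotoxin-free injection should last hours to a few days, and abdominal discomfort usually makes mice move less. The antibody is gone at least a week before my analysis window opens. The isotype arm also shares the injection, volume and IgM load. Irritation is therefore not a credible source of a gain sustained for six weeks.

Dividing by each cage's baseline removes stable differences in activity and sensor response. Comparing with randomised controls then removes shared drift from ageing, habituation and disease progression. Nocturnal counts cover the hours when mice do most of their walking, so better mobility has a good chance to show. The cage is the unit of replication, and the number of cages will set my confidence interval.

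I will report the effect as a percentage change in spontaneous nocturnal activity, since counts and walking ability have no common scale, with rearing as supporting evidence of hindlimb function.

The estimated gain should reflect the real, lasting motor improvement, appearing as a sustained rise over both control arms, subject to cage-to-cage noise and with no appreciable inflation from restlessness.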